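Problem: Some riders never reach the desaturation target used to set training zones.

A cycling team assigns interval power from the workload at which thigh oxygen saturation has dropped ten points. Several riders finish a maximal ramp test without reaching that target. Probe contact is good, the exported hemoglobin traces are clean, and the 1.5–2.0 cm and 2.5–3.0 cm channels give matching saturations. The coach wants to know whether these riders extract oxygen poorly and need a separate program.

Possible cause: Fat under the probe may be reducing the apparent response. It has roughly the saturation of muscle at rest but changes less under load, so a normal starting value can precede an understated drop. A few millimetres can matter, even in a racing cyclist.

Why matching channels do not exclude it: Each channel works from the decline in log light amplitude with distance. This largely removes thin surface absorbers such as pigment. Fat occupies part of the tissue sampled by both channels and can suppress their responses about equally.

Checks:

1. Obtain adipose thickness at the probe position for the whole team, including riders who reach the target. This is the essential missing measurement.
2. From each channel's oxygenated (HbO) and deoxygenated (HbR) values, which include myoglobin, compute HbT = HbO + HbR and saturation = 100 × HbO/HbT.
3. Recalculate every drop from easy spinning to exhaustion. Saturation can rise a few points when pedaling begins, so a resting baseline could itself make a rider miss the target.
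4. Compute 100 × (HbT_long − HbT_short)/HbT_short. A positive result suggests that hemoglobin-poor fat overlies the muscle being sampled.
5. Graph drop against thickness and fit drop = a + b × thickness separately for the two channels. Record b and its confidence interval, and see whether sex or fitness could produce the pattern.

Action: If thicker fat goes with smaller drops, mark the readings as probably attenuated. Stop applying one ten-point target to everyone, and take thickness into account before labeling anyone a poor extractor. Set zones from power or lactate testing in the meantime. If no trend appears, remember that a small or uniformly lean team can conceal one. If thickness cannot be obtained, record the influence of fat as unknown.

Limits: Do not rescale readings to a supposed true value. Support for this effect is limited, correlational and drawn from the rectus femoris. Repeat the checks if you change muscle or probe spacing.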